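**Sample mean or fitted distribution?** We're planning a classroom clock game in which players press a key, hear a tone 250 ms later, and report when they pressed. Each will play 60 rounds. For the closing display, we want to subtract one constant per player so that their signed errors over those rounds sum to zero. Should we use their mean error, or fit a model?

**Best answer.** One number can blur very different contributions. Measuring all the biofilm in a well, for example, can make a big change on the bottom look like a small one overall. Your players may likewise report the tone on a few rounds, nudging their averages later in a way that resembles perceptual binding.

That would matter if you were explaining the shift. You only want the errors to sum to zero, and the mean is exactly the constant that achieves this, however they arose. Take each player's mean over all 60 rounds and subtract it.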